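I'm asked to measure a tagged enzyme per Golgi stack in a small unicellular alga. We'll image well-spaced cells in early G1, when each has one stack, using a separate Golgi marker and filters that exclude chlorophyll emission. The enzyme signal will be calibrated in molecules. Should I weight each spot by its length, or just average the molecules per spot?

Chlorophyll glow would be most people's concern, but the filters deal with that.

What catches my eye is treating a spot as a unit. Joined units can pass for one, as when sequencing makes two unrelated DNA inserts in a clone look like parts of one. In nocodazole-treated endothelial cells, half the Golgi spots can be dimers, overstating content per stack 1.5-fold. Labs don't all agree, so there I'd check, and count stacks at about 0.6 μm apiece.

Pairing needs a partner, though. These cells have one stack each, and they lie too far apart for neighbours' spots to merge. A long spot is simply a long stack, and scoring it twice would introduce an error. I'll subtract background and take the ordinary mean per spot.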